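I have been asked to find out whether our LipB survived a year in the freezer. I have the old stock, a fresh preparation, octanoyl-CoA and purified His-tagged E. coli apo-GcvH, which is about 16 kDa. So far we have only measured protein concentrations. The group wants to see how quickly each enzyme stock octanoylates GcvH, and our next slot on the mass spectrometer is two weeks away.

I need to tell apo-GcvH from a product only 126 Da heavier. On mass alone I would dismiss SDS-PAGE, but GcvH is small and acidic, and such proteins bind SDS poorly and ignore predictions from size. Octanoyl-GcvH actually runs visibly below the apo protein. I will use an ordinary 12% SDS gel, which separates them better than a 12% native gel.

For each stock I will mix 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C. Aliquots at 0, 5, 10, 20, 30 and 120 minutes will go straight into SDS loading buffer, to 1× final, and then to −20 °C.

First I must check that apo protein mixed with the fresh enzyme's endpoint gives two bands. Then I can run both series beside apo and no-enzyme controls, taking lower / (upper + lower) as the fraction modified. That stays qualitative until I calibrate with known mixtures. The spectrometer slot can confirm the product's mass.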